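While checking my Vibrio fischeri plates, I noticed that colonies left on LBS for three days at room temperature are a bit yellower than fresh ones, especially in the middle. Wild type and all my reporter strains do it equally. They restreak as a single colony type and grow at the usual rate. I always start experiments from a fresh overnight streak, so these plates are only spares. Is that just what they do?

Yes, that's normal. Vibrio fischeri colonies commonly turn yellower as they age on LBS, and it shows most in the centre, where the growth is oldest and thickest. With every strain doing it equally and restreaking normally, there's nothing to investigate, and starting from fresh streaks is the right habit.

For the spares, a couple of things help:

- Keep them at room temperature and replace them within about a week, since V. fischeri tends to survive poorly in the fridge.
- Make replacements from the glycerol stock at minus 80°C, because repeated plate-to-plate passage lets variants accumulate.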